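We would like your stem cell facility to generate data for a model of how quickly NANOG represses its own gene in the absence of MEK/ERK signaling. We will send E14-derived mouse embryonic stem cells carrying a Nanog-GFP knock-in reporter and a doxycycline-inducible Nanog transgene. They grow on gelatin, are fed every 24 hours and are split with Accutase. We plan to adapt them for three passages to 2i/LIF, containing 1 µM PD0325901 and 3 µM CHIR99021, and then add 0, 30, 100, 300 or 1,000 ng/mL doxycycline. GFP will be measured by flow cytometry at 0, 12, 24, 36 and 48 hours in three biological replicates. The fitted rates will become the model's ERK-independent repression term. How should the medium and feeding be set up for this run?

What must the medium achieve? I need MEK/ERK signaling to stay suppressed for all 48 hours, because any residual contribution would be assigned to your ERK-independent term. The obvious setup is serum-free 2i/LIF with daily feeding.

Could the cells still be adapting, or the inhibitor dose be too low? Three passages should settle the initial transition, and 1 µM PD0325901 normally suppresses ERK phosphorylation strongly. Could LIF or CHIR99021 confound the response? Both support Nanog expression, but they are identical across doses, and the zero-doxycycline wells provide the baseline.

Is daily feeding safe just because it maintains the cells? I can't assume so. MEK inhibition relieves negative feedback on RAF, while autocrine FGF4 accumulates between feeds, so some ERK activity could return without visible differentiation. The 12- and 36-hour samples would also come from 12-hour-old medium, and the 24- and 48-hour samples from 24-hour-old medium. Any rebound or doxycycline loss could then distort the fitted rates.

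Would more frequent feeding create its own problem? Fresh LIF may transiently stimulate signaling, but feeding every 12 hours puts every sample at the same point in that cycle.

What would I run, then? I would adapt and assay the cells on gelatin in one batch of N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and 1,000 U/mL LIF, using separate wells for each time point. My first precaution is a complete, gentle change every 12 hours, starting a day before induction, using warm medium with freshly added inhibitors and, from time zero, the assigned doxycycline. Samples are taken just before feeding. My second is a phospho-ERK and total ERK blot from parallel zero- and top-dose wells at each harvest, against an uninhibited control.

How sure am I? I expect sustained suppression and a dose-dependent fall in GFP with reasonable confidence, but would call the rates ERK-independent only once that blot agrees.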